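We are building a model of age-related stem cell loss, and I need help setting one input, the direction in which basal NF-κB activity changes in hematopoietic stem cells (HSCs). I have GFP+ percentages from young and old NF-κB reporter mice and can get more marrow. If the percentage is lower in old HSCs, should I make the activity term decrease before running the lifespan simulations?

Not on that evidence, because you could reverse the term's sign. In one NF-κB GFP line, the positive fraction of HSCs shrinks with age while endogenous signaling readouts grow. Counting gated cells above a cutoff doesn't measure average activity.

Get fresh marrow at both ages. Assay Il6 mRNA and surface IL-6R and TLR4 in HSCs, plus phospho-p65 in the combined stem and progenitor population. None is decisive singly, so consider all four together, and let their combined trend set the direction in your model.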